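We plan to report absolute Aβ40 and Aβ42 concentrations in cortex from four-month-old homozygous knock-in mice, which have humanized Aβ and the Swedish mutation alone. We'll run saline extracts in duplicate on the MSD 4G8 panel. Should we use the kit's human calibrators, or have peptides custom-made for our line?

Best answer: Whenever an antibody measures the product of a mutant gene, ask whether the piece it binds has changed. If so, sample and standard may respond differently. That is the concern in Arctic mice, whose substitution sits inside the 4G8 epitope. Limited, unexplained evidence still favours 4G8 over 6E10 for sensitivity in young homozygotes, but their absolute concentrations are open to question.

All of this requires an altered peptide. The Swedish substitutions lie in the precursor, just before the point where Aβ begins. They increase cleavage but aren't carried in the released Aβ. Your mice therefore make ordinary human Aβ40 and Aβ42, and custom synthesis would duplicate what's in the box. Use the kit's calibrators.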